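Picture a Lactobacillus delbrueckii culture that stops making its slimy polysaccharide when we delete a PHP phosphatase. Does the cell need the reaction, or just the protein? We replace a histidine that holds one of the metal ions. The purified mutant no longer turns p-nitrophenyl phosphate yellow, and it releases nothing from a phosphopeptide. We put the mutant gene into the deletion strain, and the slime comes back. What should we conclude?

Try the mutant on its phosphorylated partner kinase before concluding anything. An enzyme can fail both of our tests and still work on its natural substrate, so that slime could reflect ordinary catalysis.

Give the reaction two hours, blot, and divide phosphotyrosine by total kinase. You want that ratio unchanged from the no-enzyme tube, under conditions where wild type lowers it. Your best candidate is an alanine at the catalytic arginine, so test that too. Only rescue by a mutant that passes, with the cellular kinase still hyperphosphorylated, argues for a noncatalytic role.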